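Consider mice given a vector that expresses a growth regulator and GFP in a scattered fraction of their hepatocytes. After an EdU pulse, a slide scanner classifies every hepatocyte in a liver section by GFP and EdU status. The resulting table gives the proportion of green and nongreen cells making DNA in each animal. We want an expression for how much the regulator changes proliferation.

The natural first move is to subtract the nongreen EdU fraction from the green one. To see what that measures, let b be the baseline fraction, a the change in expressing cells and n the change in neighbors exposed to their signals. Then

P(green) = b + a, and P(nongreen) = b + n.

The internal difference is a − n. With a fraction f expressing, however, the tissue changes by

fa + (1 − f)n.

Whenever n > a > 0, proliferation rises in both populations while the internal difference is negative. The conclusion is reversed. Taking a ratio and dividing it by a control liver's ratio still gives (b + a)/(b + n), which is below one.

Two measurements cannot determine three unknowns, so b must come from separate mice given GFP-only vector with matched coverage. Using animals as replicates, calculate test minus control for all hepatocytes to obtain the overall effect. Repeat for nongreen cells to obtain n, and for green cells to obtain a.

The internal difference equals a only when n is demonstrably zero. A nonzero n suggests signaling to neighbors, although faint or lost expression could also produce it.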